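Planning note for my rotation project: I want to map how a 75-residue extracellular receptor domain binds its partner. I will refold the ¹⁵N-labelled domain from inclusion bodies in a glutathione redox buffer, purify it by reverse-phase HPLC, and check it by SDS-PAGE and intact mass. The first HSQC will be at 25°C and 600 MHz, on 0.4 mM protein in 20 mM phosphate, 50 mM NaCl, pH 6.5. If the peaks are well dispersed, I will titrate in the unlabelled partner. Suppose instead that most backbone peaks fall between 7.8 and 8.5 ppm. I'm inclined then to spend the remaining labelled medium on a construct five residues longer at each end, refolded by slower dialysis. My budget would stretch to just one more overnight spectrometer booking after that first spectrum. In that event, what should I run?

An HSQC favours whatever moves quickly, so a crowded one leaves an important question open. Could a folded core be present but invisible? In noncovalent aggregates, rigid residues broaden away while floppy regions keep giving central peaks. My purity and mass checks all break such assemblies apart, so they offer no reassurance, and a longer construct might clump just as badly.

I would spend the remaining booking on the same preparation, diluted to about 20 μM with 10 mM CHAPS, holding pH and temperature constant. That combination is an empirical starting point which had to be found by trial. It can uncover a dispersed spectrum from an aggregating domain, though the evidence for its generality is slight. Twentyfold dilution costs a great deal of signal, so this sample gets the whole night.

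If many peaks appear outside the central band, I probably have folded protein with an association problem. I will consider using the labelled medium on a redesign only if an almost full set of sharp peaks stays clustered.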